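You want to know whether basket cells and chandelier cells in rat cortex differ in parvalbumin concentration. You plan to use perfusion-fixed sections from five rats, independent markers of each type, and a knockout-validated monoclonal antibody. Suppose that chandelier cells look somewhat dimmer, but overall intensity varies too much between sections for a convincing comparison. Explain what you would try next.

Model answer: The comparison crosses cell types, yet rests on one probe. Normalization can remove variation shared by all cells in a section, and replication can reduce random error. Neither removes a tendency of the probe to report one type less efficiently than its neighbor.

If this monoclonal under-reports chandelier cells, those remedies would simply make a false deficit statistically convincing. In mouse retina, two parvalbumin antibodies can mark the correct cells and still disagree over whether large ganglion cells are dim or bright. The cause is unknown, so in rat cortex this is a suspicion to test.

Because specificity does not guarantee relative levels, I would next add an antibody from another host, ideally against another epitope. I would titrate both, run each alone to detect competition, and exchange fluorophores. Within independently drawn masks, I would measure background-subtracted intensities A and B, then calculate d = log2(A/median A) − log2(B/median B) for clearly positive cells. Taking medians within each field also addresses the section variation. A one-unit gap in d between types means a twofold disagreement. With rats as replicates, I would infer lower expression only if both antibodies showed it and differed by much less than the effect.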